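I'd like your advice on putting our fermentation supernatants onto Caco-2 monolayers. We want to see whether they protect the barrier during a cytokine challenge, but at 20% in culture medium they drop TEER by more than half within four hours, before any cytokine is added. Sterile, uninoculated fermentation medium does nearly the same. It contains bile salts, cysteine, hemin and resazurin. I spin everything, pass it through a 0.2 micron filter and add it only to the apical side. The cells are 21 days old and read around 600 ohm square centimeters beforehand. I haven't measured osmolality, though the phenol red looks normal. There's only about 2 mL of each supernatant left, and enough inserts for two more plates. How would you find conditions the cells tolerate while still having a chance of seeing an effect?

I'd try 5% first, after finding the tolerated dose with sterile medium, which reproduces the damage and costs no supernatant. Bile salts are the likeliest culprit, followed by osmolality, then cysteine or hemin. Measure osmolality in the final mixtures, aiming within about 30 mOsm/kg of your culture medium.

On plate one, test sterile medium at 2.5, 5 and 10%, plus 20% with and without bile salts, alongside untreated wells. Use remaining inserts for pooled supernatant at 5 and 10%, because bacteria can make bile acids more damaging. Read TEER at 4, 24 and 48 hours at a consistent temperature, and choose the highest dose retaining about 90% of the untreated value. Spent sound wells can help check your cytokine dose.

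On plate two, pretreat for 24 hours, then add cytokines basolaterally, aiming for a 30 to 50% TEER drop. Include blank fermentation supernatant with and without cytokines, and 2 mM butyrate as a reference. At 5%, a 0.5 mL apical dose uses only 25 microliters, so freeze small aliquots.

Check your SCFA figures, since 10 mM butyrate becomes 0.5 mM, which may give only modest protection. If the tolerated dose is too weak, try cholestyramine on a small aliquot and its blank, remeasuring SCFAs afterward, or use a matching synthetic SCFA mixture. Next time, ferment without bile salts.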